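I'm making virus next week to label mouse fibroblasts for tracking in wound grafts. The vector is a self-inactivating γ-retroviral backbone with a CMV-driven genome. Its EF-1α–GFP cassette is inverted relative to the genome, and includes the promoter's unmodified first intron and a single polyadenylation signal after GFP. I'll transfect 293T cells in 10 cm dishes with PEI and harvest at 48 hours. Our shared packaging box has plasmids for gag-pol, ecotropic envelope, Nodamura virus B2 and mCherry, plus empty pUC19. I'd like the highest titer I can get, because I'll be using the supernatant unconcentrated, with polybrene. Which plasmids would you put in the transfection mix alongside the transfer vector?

Your transfer vector supplies the genome, so it needs gag-pol for particles and enzymes, and an envelope for entry. Ecotropic envelope suits mouse fibroblasts, provided they are dividing when infected. The question is whether anything else in the box earns a place.

Picture the vector inside a 293T cell. CMV drives the full genome in one direction, while EF-1α, also very strong in these cells, drives GFP in the other. Unlike a forward cassette, yours makes a transcript complementary to the RNA you want packaged. The two can pair, and double-stranded RNA invites cleavage, editing and PKR-mediated inhibition of translation. I would expect that to cost titer, even if the producer cells look green.

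Would the other features cause trouble? The intron is backward in the genomic RNA, so its splice sites should go unrecognized and it should reach the fibroblasts intact. The polyadenylation signal is also backward and should not truncate the genome unless it works in both directions, which nothing you describe suggests. The self-inactivating deletion matters mainly after reverse transcription, when EF-1α takes over expression. That leaves the opposing transcripts as the main avoidable loss.

Nodamura virus B2 binds double-stranded RNA and shields it from Dicer, and it may also blunt other cellular responses to duplexes. That matches this vector's weakness. It takes up some of the transfected DNA, but a modest share should cost little against the likely gain. Its plasmid should lack a packaging signal, so your grafted cells should not inherit the gene.

The mCherry plasmid would only report transfection, which GFP already does. The pUC19 is filler, useful for equalizing DNA in a comparison but with nothing to contribute to yield.

I would transfect the transfer vector with gag-pol, ecotropic envelope and B2, starting at about 8, 5, 2 and 3 μg respectively per dish, and scale the PEI to the total. Titer a little supernatant on your dividing fibroblasts before labeling the graft cells. I am fairly confident that B2 will help with this construct, though much less sure how large the gain will be.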